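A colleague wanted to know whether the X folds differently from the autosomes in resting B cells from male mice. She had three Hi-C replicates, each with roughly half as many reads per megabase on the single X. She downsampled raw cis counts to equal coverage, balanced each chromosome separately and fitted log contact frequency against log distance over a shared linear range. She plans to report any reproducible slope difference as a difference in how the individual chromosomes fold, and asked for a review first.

Her analysis is suitable, and she can go ahead.

Comparing one copy with two needs an additional control when the two copies lie paired along their length, as they do in fly somatic cells. There, a chromosome without a partner is predicted to refold and make relatively more distant contacts, even with its chromatin unchanged. Equalizing coverage would leave that effect in place.

These are mouse B cells, however, where homologs normally occupy separate territories. Each autosome already folds without a partner, just as the X does. The second copy mainly supplies more reads, which her downsampling has dealt with. Simulating paired and unpaired chromosomes would model a change that does not occur in her material.

She should finish in the ordinary way, by checking that the gap between the X and the autosomes exceeds the variation among autosomes, and that it holds across replicates and under a second normalization. If it does, she can report a folding difference and examine gene density, activity and chromatin state as possible explanations.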